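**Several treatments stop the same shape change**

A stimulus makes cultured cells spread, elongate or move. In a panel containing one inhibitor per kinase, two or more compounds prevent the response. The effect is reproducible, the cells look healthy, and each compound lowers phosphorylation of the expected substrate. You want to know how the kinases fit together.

**Possible cause:** The compounds may inhibit their kinases yet stop the response through one common off-target, passing all your controls. For example, Go6983 and LY294002 both reportedly affect L-type calcium channels and can falsely implicate PKC and PI3K. That particular explanation requires cells with functional L-type channels.

**What to do:** Compare known off-targets at your concentrations. Most importantly, retest each kinase with an inhibitor from another chemical family, even if you must cover fewer pathways. Confirm that it works for the whole assay. Wortmannin, for instance, needs replenishing and a phospho-Akt check.

Block the suspected common target with two drug classes, such as nifedipine and diltiazem. Run dose ranges with and without stimulus, watching for a block that needs far more drug than kinase inhibition does. Test sufficiency with activators, including those of the canonical pathway, and score other outputs separately.

**How to decide:** Keep kinases supported by independent perturbations. Doubt any whose verified inhibition spares the response. Channel blockers lose selectivity at high doses, so confirm by knockdown and test whether the original compounds reduce calcium entry.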